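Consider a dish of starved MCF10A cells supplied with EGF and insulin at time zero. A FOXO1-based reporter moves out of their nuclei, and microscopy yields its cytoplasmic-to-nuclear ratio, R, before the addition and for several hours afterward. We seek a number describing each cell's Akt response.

Export reflects Akt and probably other stimulated kinases, so write, approximately, R(t) = B + A(t) + X(t), for baseline, Akt-driven change and other inputs.

Subtracting B leaves ΔR = A + X, which overestimates A while X persists. Blocking Akt leaves X, a pulse that fades in about an hour. Hence, using population medians,

f(t) = ΔR_inhibitor / ΔR_vehicle ≈ X / (A + X).

Once f stays near zero for two different Akt inhibitors, ΔR ≈ A. The desired number is therefore each cell's median R over that later period, typically 90–360 minutes, minus B.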